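When fluorescent spots vanish from a plant root whose cellular recycling is blocked, a hasty observer concludes that the tagged protein no longer reaches membranes. Separating the membranes can show that it is still there, possibly scattered over structures too tiny to stand out against the background.

A rat with a spinal injury invites a similar mistake when it drops straight off a rotating rod. It looks incapable, but may simply have declined to try. Counting such refusals as zero makes recovery look poorer and treatment groups more alike.

The mechanisms are unrelated, but both measurements carry a hidden condition, clustering or cooperation, and both undercount when it isn't met.

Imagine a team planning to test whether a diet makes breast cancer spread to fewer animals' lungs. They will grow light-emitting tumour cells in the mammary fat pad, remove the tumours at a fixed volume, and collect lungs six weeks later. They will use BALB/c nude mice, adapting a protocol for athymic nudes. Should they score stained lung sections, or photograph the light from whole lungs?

The photograph's hidden condition is size: a colony must contain enough cells to be seen. If the new mice restrain growth, affected lungs will pass as healthy, and any benefit of the diet could vanish among the zeros.

That can happen with another cancer, Ewing sarcoma. Cells that produce glowing lungs in athymic nudes can produce none in BALB/c nudes, although sections reveal metastases in about 60%. The strain apparently changes how large the colonies become, probably through growth rate, without evidently changing how many mice have them.

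Laboratories do not all agree, and for breast cancer this is only grounds for checking. The team should choose sections, beginning with about ten untreated mice. They should photograph and preserve every lung, examine evenly spaced slices, see how many affected lungs the camera missed, and calculate group sizes from the incidence under the microscope.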